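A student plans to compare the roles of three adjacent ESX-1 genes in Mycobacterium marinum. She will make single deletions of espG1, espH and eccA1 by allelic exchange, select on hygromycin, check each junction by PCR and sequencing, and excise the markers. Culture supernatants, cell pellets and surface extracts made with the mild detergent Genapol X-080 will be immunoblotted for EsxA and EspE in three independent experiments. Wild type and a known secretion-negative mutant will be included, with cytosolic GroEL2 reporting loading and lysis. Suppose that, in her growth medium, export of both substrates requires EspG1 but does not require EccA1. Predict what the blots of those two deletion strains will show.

I first ask what separates each mutant from wild type besides the missing gene. A stray mutation could disable ESX-1, and junction sequencing would miss it. However, it would have to hit one of relatively few secretion genes in that particular clone. That is unlikely, and it would change the prediction only in the eccA1 strain, since the espG1 strain should be negative anyway. Complementation would confirm the attribution.

The deletions could also disturb neighbouring genes, but marker excision and verified junctions make a large polar effect unlikely if the reading frames are preserved. I also wonder whether lysis really cancels between strains. It need not, but leakage sufficient to mimic secretion should reveal GroEL2 outside the cells.

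I therefore expect the espG1 deletion to resemble the secretion-negative control, with EsxA and EspE absent or greatly reduced in supernatants and Genapol extracts. Both should remain detectable in pellets, although possibly weakly, since unexported substrates can be degraded. The eccA1 deletion should resemble wild type, with exported EsxA mainly in the supernatant, exported EspE mainly in the Genapol extract, and both also in pellets. GroEL2 should be similar across pellets and essentially absent from the other fractions.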